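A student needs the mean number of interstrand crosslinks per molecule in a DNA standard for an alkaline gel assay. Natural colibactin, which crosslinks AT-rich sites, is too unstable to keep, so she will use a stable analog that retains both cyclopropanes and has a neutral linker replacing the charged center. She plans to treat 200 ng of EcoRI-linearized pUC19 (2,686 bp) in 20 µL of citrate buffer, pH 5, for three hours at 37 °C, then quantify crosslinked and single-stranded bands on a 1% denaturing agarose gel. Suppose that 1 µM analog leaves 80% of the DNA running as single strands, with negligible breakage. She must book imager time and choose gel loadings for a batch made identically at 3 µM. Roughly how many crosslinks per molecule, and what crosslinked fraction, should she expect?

One interstrand crosslink is enough to hold the strands together, so the single-stranded band represents molecules with none. If crosslinks form independently, the counts are Poisson, and the mean at 1 µM is −ln(0.80), or 0.22 per molecule. It is this mean that should scale with dose, while the crosslinked fraction levels off.

Could the analog be used up on crosslinks? The DNA is at 10 ng/µL, which at a typical 650 g/mol per base pair is about 5.7 nM plasmid. Even 1 µM supplies about 175 analog molecules per plasmid, so crosslinking consumes very little. First-order loss to hydrolysis or monoadducts would take the same fraction at either dose. Could the sites run out? A 2,686 bp plasmid has many short AT-rich stretches, and I am considering less than one crosslink per molecule, so that is unlikely too.

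The neutral linker might alter affinity or sequence preference relative to colibactin, but the 80% figure comes from this same analog under the same conditions, so its potency is already included. Losing the charge should, if anything, weaken binding and make saturation less likely, and nothing stated suggests insolubility at 3 µM. Breakage at alkylated bases could distort the bands, but it is negligible at 1 µM, and tripling a small amount should leave it minor.

Proportional scaling therefore holds up. The mean becomes 3 × 0.223, or 0.67, and the single-stranded fraction becomes 0.80 cubed, or 0.51.

I am fairly confident she should expect about 0.7 crosslinks per molecule, with roughly half the DNA crosslinked. She can book an ordinary imaging session and load for two bands of similar mass, so an assumed 100 ng lane would put about 50 ng in each.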